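# Making tissue-sized collagen bundles with PEG

In dilute, acid-dissolved collagen I, crowding with 8 kDa polyethylene glycol (PEG) can produce long, thick bundles sized like those of perimysium, lung and bone. Ordinary PEG-free gelation leaves you with a fine, marrow-like mesh instead. Gelation at 4 °C may not reproduce the bundles, though evidence for that is thin.

At equal fractional volume occupancy (FVO), larger PEG gives smaller fibers. Higher viscosity may explain this, but so may the lower PEG mass concentration.

## Procedure

1. Choose 8 kDa PEG for bundles, 35–300 kDa for intermediate fibers or 1000 kDa for short, kidney-like fibers.
2. Dissolve it in PBS at 200% FVO, calculated from its hydrodynamic radius, to give 100% after mixing. Bracket the concentration, because it depends on the assumed radius. For 8 kDa PEG, first try about 400 mg/mL stock (200 mg/mL final), an estimate assuming 2.5 nm.
3. Dilute collagen (4.5 mg/mL in 0.4% acetic acid) to 2.25 mg/mL with 2× MEM, adjust to pH 7.5 with NaOH and mix 1:1 with the PEG stock.
4. Gel for 1 hour at 37 °C, then wash twice with PBS.
5. Compare fiber dimensions with your target. One workable method applies the same ridge-detection analysis to confocal reflectance images of gels and to Picrosirius red-stained tissue.

Bundled gels can be about five times stiffer than fine-mesh gels, so measure stiffness and do not attribute cell responses to architecture alone. A workable low-crowding control is 400 Da PEG at matched osmotic pressure, although matching does not spare embedded cells from osmotic stress.

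## Other preparations

Concentrated PEG generally promotes protein association and filament bundling, so expect some change in architecture in similar systems. The fiber sizes and PEG ranking above apply to Sigma rat-tail collagen at about 1.1 mg/mL and may shift with collagen preparation or concentration. With other collagen, start with 8 kDa PEG and spend a day on a pilot before committing to weeks of cell work.

Cast triplicate cell-free gels at 0%, 50% and 100% FVO alongside your current method, then wash and image them identically. Adopt PEG if it gives evenly distributed bundles nearer your target, after checking stiffness and cell viability. If it gives clumps or a finer mesh, adjust its concentration or change methods.

## Choosing a method

Use standard collagen coating for routine cell attachment and PEG-free gelation for a fine mesh. Keep cold gelation if imaging already confirms the dimensions you need. Otherwise, when you need large bundles, start with 8 kDa PEG.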